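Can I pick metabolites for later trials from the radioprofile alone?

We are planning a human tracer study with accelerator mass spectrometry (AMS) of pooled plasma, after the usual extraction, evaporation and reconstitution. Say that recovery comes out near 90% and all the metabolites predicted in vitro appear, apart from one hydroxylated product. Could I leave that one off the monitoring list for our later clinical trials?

Most people would first count more fractions from the same extract, but that cannot reveal a compound the extract no longer contains. An unstable hydroxylated metabolite can be absent from the profile and still detectable in fresh plasma. Your 90% describes the label, and the remainder is enough to conceal it.

Would yours have gone missing during preparation? If it does circulate, my guess is yes, with a smaller chance that AMS-guided fraction selection just skipped it. Would it have turned into something else, such as an N-desmethyl product? Perhaps, but it could also sit in the unrecovered material, so leave the other peaks unadjusted.

Set aside frozen aliquots before you pool. Spike plasma with microsomal incubate, and give half a single cold precipitation without evaporation and half your complete workup. Using replicates on one LC-MS, measure the metabolite and its suspected product relative to parent. A fall with the complete workup shows loss, and a matching product rise suggests conversion.

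For finding it, start with LC-MS of just-thawed aliquots, briefly prepared if that keeps it intact. Meanwhile, record "not detected in processed extracts" and keep it as a monitoring candidate.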